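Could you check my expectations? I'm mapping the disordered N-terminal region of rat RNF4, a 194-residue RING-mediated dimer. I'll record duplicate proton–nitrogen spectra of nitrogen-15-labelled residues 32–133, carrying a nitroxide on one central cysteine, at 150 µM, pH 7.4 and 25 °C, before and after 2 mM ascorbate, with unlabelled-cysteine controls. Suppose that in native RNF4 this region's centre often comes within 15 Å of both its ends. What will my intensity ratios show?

Following the signal from its source, I first ask what the truncation leaves behind. Losing the RING removes dimerisation and any contacts with that domain or the partner chain. To erase the effect, those contacts would have to be the main reason the centre meets both ends. In a disordered region, such encounters mostly reflect its own charge pattern and hydrophobic patches, which the fragment retains. I'd expect shifted populations at most, particularly near residue 133.

Next, the nitroxide could relax a neighbouring molecule. At 150 µM, however, chains are roughly 22 nm apart, giving about a 0.1% chance of another label lying within 15 Å. That is negligible without appreciable self-association.

Finally, I follow the amide signal into the ratio. At pH 7.4 and 25 °C, water exchange will weaken or erase some peaks, but it affects both spectra alike provided the ascorbate is pH-matched. Thirteenfold excess ascorbate should reduce the label given time, and incomplete labelling or reduction would make dips shallower without inventing them. Added relaxation is roughly 10 per second at 15 Å and over 100 at 10 Å, so frequent close visits compete well with ordinary relaxation.

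I therefore expect your oxidised-to-reduced ratios to approach zero around the labelled cysteine, recover partly further along, and be clearly depressed towards both ends, roughly 0.3 to 0.7 depending on contact frequency and closeness. An expanded chain would give about 0.9 or more there, and your unlabelled controls should stay near one.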